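In the flavin-binding BLUF domain of the light-sensing protein AppA, excitation at 295 nm produces substantial fluorescence near 345 nm even when every tryptophan has been replaced. This wavelength is normally chosen to excite tryptophan alone, so the usual analysis would credit that background to tryptophan when inferring exposure, mobility or position. A buffer blank cannot correct for emission from the protein preparation itself.

The likely emitter is ionized tyrosine (tyrosinate), because the tryptophan-free protein's 295 nm absorbance titrates near pH 8, well below free tyrosine's transition. However, a co-purified protein containing tryptophan could give the same emission.

Check for background before interpreting a single tryptophan's signal.

1. Excite buffer, your protein and its tryptophan-free variant at 295 nm, matching protein concentration, pH and settings. If the variant's emission above buffer is negligible relative to your protein's, ordinary tryptophan analysis applies.
2. If the variant emits, repurify it. Loss of the signal points to a contaminant, so purify both proteins that way and repeat the comparison.
3. If the signal persists, record the variant's emission and 295 nm absorbance from about pH 6 to 9, staying where it remains folded. A reversible rise in both supports tyrosinate. In that case, try a lower pH if function allows, and recheck the background.
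4. If background remains, put the analogue 7-azatryptophan at your site, excite at 310 nm and detect at 380 nm.

In the AppA domain, these settings give a clear band from labelled protein and none from unlabelled protein. The label preserves the light-induced spectral shift and dark recovery rate, with small changes to the flavin spectrum. In your own protein, test activity and include an unlabelled control at each excitation wavelength.

One workable labelling recipe uses an E. coli strain that cannot make tryptophan. Wash the grown cells three times, starve them of tryptophan for 30 minutes at 30 °C, and incubate with the analogue for 15 minutes. Cool to 18 °C for 30 minutes, then induce expression with 0.8 mM IPTG. For lifetime measurements on the label, 321 nm excitation is workable.

Whether this background occurs in full-length AppA or other BLUF domains isn't established, so run the check there. Also check other proteins with one weak or quenched tryptophan, where a small background matters most, even at low pH or without tyrosine.

Skip the check if you measure only the flavin, exciting at 455 nm and detecting at 520 nm, or merely locate column fractions that you then verify on a gel. When your conclusion depends on the emission coming from one tryptophan, measure the tryptophan-free variant first.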